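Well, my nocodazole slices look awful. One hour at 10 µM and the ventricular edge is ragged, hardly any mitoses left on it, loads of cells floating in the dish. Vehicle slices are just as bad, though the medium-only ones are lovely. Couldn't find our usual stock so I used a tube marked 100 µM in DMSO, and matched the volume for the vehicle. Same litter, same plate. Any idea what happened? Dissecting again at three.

It's almost certainly the DMSO. Getting 10 µM from a 100 µM stock is a 1 in 10 dilution, so both drug and vehicle slices had 10% DMSO. That is enough to damage the ventricular surface and shed the rounded mitotic cells, and it explains why medium alone was fine.

Before three:

1. Find or make a 10 mM stock, which is about 3 mg/ml nocodazole in DMSO. Dilute 1 in 1,000 into warm medium and mix well, giving 10 µM and 0.1% DMSO.
2. If that tube is all you have, use it at 1 in 300 for about 330 nM and 0.33% DMSO. That often arrests mitosis in cultured cells, but treat it as a pilot in slices, and don't expect complete microtubule loss.
3. Match the vehicle to the new dilution and keep a medium-only well. Those two should now look alike. If the vehicle is still ragged, switch to fresh culture-grade DMSO.

If you need full depolymerisation, borrow a concentrated stock or postpone the drug arm. It's also worth asking whoever made the tube to confirm the label. Leave the damaged slices out of your analysis, as they can't tell you anything about nocodazole.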